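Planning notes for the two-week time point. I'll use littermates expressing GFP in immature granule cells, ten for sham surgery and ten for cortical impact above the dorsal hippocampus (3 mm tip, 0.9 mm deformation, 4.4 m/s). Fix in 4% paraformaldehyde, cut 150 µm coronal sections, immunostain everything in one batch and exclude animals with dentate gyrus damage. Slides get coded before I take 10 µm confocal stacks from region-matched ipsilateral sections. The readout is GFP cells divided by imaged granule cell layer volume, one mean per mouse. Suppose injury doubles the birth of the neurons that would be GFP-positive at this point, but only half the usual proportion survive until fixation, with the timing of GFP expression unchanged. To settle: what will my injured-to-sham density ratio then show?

I start with the cells themselves. If a sham mouse produces N neurons in the relevant birth window and a fraction s survives, I have Ns to count. An injured mouse produces 2N and keeps s/2, which is also Ns. With GFP timing unchanged, neither group passes through the labelled stage faster. The dead cells are cleared by microglia, and leftover fragments shouldn't pass as intact somata.

Next I ask whether the survivors reach my count. Injury can push young neurons outward, but most stay within the granule cell layer, so counting across its full width should lose only a small minority to the molecular layer or hilus. Antibody may penetrate 150 µm sections unevenly, but with one staining batch and stacks taken at the same depth, that loss should be similar in both groups. Cells cut by the edges of a 10 µm stack inflate absolute density, again by about the same factor unless soma size changes a lot.

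Then I divide by volume, and the impact could deform the dentate gyrus. Bending alone wouldn't alter density, so it would take real shrinkage or swelling. A 10% volume loss would lift the ratio to about 1.1, whereas mimicking a doubling would require the layer to halve. Having excluded damaged dentates and matched regions, and with acute oedema largely resolved by two weeks, I expect only a small residual effect, which layer thickness in the same images would reveal.

So my injured-to-sham density ratio should be about 1. That would correctly report an unchanged number of surviving immature neurons, while concealing both the doubled birth and the halved survival. To separate those, I would need an EdU or BrdU pulse after injury, with one cohort fixed shortly afterwards and another at two weeks.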